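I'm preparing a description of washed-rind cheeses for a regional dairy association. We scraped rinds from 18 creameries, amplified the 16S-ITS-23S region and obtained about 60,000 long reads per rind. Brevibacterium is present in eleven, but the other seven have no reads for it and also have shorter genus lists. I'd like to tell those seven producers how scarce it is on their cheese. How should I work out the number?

A quick answer of "below 0.005%", from three divided by 60,000, could be wrong by orders of magnitude. This kind of sequencing can return nothing for a genus that accounts for a tenth or more of the bacteria. The proper bound is roughly 3/(N × r), with N reads and relative recovery r. You have not measured r, and it can be so small that no modest safety margin helps. Your eleven positive rinds cannot supply it for the other seven.

Here is the plan, in which the third step matters most.

1. Assemble a known mixture of rind strains, including local Brevibacterium isolates, and carry it from extraction to the final table. See whether all of them come back. Severe dropout rests on little evidence and other labs' results are mixed, so this tests your own protocol, though only for the strains included.
2. Assign taxonomy to the raw reads, ahead of length filtering and denoising. Search the unassigned variants and neighbouring genera as well. This can expose software losses, but cannot reveal DNA that never amplified.
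3. Send the same seven extracts for short-read V3–V4 sequencing, which uses different primers, together with known positives and extraction blanks.
4. Wherever Brevibacterium is clearly above the blanks, record the original result as a false negative. For rinds that stay negative, report the short-read assay's validated detection limit as a percentage of 16S copies.
5. For any rind left unconfirmed, omit the percentage and write: "Brevibacterium was not detected in about 60,000 long reads. This test can overlook plentiful bacteria, so the result does not show that it is absent or rare."

Describe the genus as occurring in at least eleven of the 18 rinds. Also wait for the short reads before calling those seven communities simpler, because missed genera shorten the list and enlarge every remaining percentage.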